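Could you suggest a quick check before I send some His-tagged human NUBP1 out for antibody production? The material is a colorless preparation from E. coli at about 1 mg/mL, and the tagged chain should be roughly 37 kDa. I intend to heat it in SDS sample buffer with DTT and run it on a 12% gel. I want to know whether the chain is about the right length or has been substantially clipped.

Your gel will answer that, using the protein just as it is.

NUBP1 needs extra preparation when the question is how many subunits make up its native apo form. The recombinant protein can emerge from purification wholly dimeric with almost no iron–sulfur cluster, whereas strong chelation gives a monomer that pairs up on binding cluster. Assigning that state takes a comparison of chelated protein, a mutant lacking the shared cysteines, and cluster add-back. You will be unfolding and separating the chains, so their earlier pairing has no bearing on the length you measure.

1. Calculate the expected mass from your actual construct, counting the tag and linker.

2. Mix 10 µL of protein with 10 µL of 4× SDS sample buffer, 4 µL of 1 M DTT and 16 µL of water. This gives 0.25 mg/mL protein in 100 mM DTT.

3. Heat the mixture at 95 °C for five minutes and spin it briefly.

4. Load 4 µL and 16 µL beside a protein ladder. The 1 µg lane gives a sharp band for sizing, and the 4 µg lane helps reveal fragments.

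5. Run the gel until the dye nears the bottom, then stain with Coomassie and destain.

6. Plot the logarithm of marker mass against migration distance and interpolate your main band. A position within a few kilodaltons of the prediction is consistent with a full-length chain, although a gel will not reveal the loss of a few residues.

7. If there are strong lower bands, blot for the tag. A tagged lower band points to a shortened product, while an untagged one could be either a fragment or a contaminant.

Run the untreated stock today, and ship it if one band of the expected size dominates.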